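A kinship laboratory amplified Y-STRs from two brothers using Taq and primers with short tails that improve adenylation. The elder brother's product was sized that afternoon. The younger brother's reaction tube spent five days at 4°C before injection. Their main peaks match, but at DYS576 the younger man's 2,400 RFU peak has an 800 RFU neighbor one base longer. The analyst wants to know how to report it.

The second tube spent five days with active polymerase, magnesium and nucleotides. Follow a labeled strand through that history.

Templated synthesis ends at length N−1. Adding an untemplated A gives N, the normal allele. Taq can then add another base, even in the cold, giving N+1. Primer tails that favor the first addition can also favor the second.

Every strand gained at N+1 is lost from N, and each carries one dye. The summed heights therefore approximate the original tailed pool, so:

Converted fraction = H(N+1)/[H(N) + H(N+1)].

Here that is 800/3,200, or 25%. As the fraction approaches one, N vanishes and the remaining peak imitates a microvariant. Peak shape alone thus cannot validate a call.

The reaction needs working enzyme, which supplies both the remedy and the test. Reamplify, inject a portion immediately, and divide the rest. Leave half untreated and stop half by freezing at −20°C, with about 3 mM EDTA, or with three volumes of formamide. Rerun both after five days. Growth confined to the untreated, refrigerated half supports this explanation. Report the fresh profile.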